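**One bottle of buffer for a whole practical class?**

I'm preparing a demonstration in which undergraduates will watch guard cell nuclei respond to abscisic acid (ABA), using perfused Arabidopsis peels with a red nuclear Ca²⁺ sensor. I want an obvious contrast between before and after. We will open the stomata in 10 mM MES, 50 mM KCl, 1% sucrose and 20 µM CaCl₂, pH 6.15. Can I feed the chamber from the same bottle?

Make two bottles, and leave the CaCl₂ out of one. In perfused Arabidopsis peels, guard cell nuclei show Ca²⁺ fluctuations that depend on even that 20 µM, so your class would see activity before treatment and could not tell which later peaks were due to ABA. Dropping the added calcium largely quiets the nuclei, without any chelator, and they still fluctuate after the hormone. Open the stomata in the complete buffer for 3 h under light, record a 5 min baseline from the bottle without CaCl₂, and then apply 20 µM ABA.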